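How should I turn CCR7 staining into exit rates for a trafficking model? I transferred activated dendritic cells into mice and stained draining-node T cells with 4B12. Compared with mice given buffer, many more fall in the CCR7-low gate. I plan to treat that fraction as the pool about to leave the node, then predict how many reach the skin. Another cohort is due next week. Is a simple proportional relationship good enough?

Check what that gate contains before fitting anything. Activated dendritic cells can secrete CCL19, which can block 4B12 binding to surface CCR7. Your supposed leavers might be receiving a strong signal to stay.

Next week, keep the cells cold and divide every animal's sample. Mock-wash half, and give half ice-cold 0.2 M acetic acid with 0.5 M NaCl. Neutralize at once in excess cold buffered medium, wash twice, and stain both alike, with viability dye and fluorescence-minus-one controls.

Not every lab sees masking, so verify it beforehand on control cells loaded with CCL19 on ice. Try about 15–60 seconds of acid, keeping the shortest exposure that restores staining without harming viability, lineage markers or unloaded cells' signal.

Using background-subtracted medians within matched subsets, 1 − S(mock)/S(acid) roughly estimates masking. If recipients rise to match washed controls, your gate probably reflects occupancy, so measure CCL19. Falling controls suggest damage, and a leftover gap warrants permeabilized staining and mRNA.

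Whatever you find, base exit rates on measured egress, supported by node and skin counts. Occupancy alone does not prove retention.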